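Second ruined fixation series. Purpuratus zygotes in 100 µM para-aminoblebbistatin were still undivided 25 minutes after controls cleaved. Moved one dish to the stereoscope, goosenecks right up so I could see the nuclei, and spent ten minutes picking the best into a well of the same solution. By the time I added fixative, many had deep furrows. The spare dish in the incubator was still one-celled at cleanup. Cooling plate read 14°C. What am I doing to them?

You're probably releasing the block with the goosenecks. Although para-aminoblebbistatin is called photostable, 5 to 7 minutes of intense white light can restart cleavage, apparently by inactivating it. Myosin is already waiting at the equator, so furrows follow quickly.

For the next series, keep dishes under foil, fix straight from the incubator with 14°C fixative in dim light, then pick your embryos after DAPI staining. Check progress on a sample you discard.

Heat may contribute, since the plate reports only its own temperature. To check, split one treated batch into lamps only, transfer only in dim light, and untouched.

- If the lamp group furrows, probe a dummy dish after ten minutes under the same lighting. If it warms, back off the lamps. LEDs run cooler but may still release the block.
- If illuminated eggs furrow despite staying cold, blame the light. The safe exposure isn't known, so test shorter, dimmer viewing.
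- If the transfer group furrows, suspect the well. Prechill it and fill it from the original dish to match the dose.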